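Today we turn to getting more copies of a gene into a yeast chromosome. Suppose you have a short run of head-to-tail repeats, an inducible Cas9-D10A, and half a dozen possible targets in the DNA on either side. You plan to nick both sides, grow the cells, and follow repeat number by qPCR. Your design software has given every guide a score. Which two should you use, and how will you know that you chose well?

You will be tempted to take the best guide on each side. However, two strong nicks can deliver less than the sum of their separate effects, or no expansion at all. Make the nicks unequal. Even a guide that barely works by itself can multiply what a strong one achieves.

First, rank your candidates by experiment, because software scores predict expansion poorly. Measure single-nick expansion, or use a plasmid reporter in which recombination at a nick restores fluorescence.

Second, put a strong target on one flank and a different, moderate one on the other, and express both guides. Start with a partner about a third to half as active. Keep a replication origin within the repeated unit, since that helps expansion.

Third, and please remember this, measure strength again in the finished construct. A good guide can become feeble in a new position and still make a useful partner. You need four conditions: no guide, left only, right only, and both.

Fourth, induce at least three cultures per condition for about three days, and measure mean copy number by qPCR. Count generations by adding up log2(final density / initial density) over the passages. Your rate is final minus initial copies, divided by generations.

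Fifth, divide the pair's rate by the sum of the solo rates. A value above one suggests synergy. Test the interaction by two-way ANOVA, correcting for multiple comparisons.

Finally, compare several partners, including a weak one, and choose on absolute gain, because tiny denominators make flattering ratios. If expansion stalls, weaken one side. Confirm tandem structure with long reads, and select clones by phenotype, as yield can peak at intermediate dosage. For a modest increase, one nick may do.

Why does imbalance help? Perhaps simultaneous breaks spoil repair, but that is unproven. The evidence covers few pairs and fixes no best ratio, so your own comparison must decide.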